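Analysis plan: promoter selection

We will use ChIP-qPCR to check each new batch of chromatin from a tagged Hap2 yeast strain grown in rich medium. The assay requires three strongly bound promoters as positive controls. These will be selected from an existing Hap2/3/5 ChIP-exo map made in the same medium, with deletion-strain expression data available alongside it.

A ChIP-exo map can omit about a third of the sites Hap2/3/5 occupies. That matters when a missing peak is used to call a responsive gene indirect, which warrants checking other ChIP datasets and sometimes testing the motif. Our selection needs only three clear positives and draws no conclusion from any absence. A promoter peak over a motif at a responsive gene remains good evidence of a direct target. We will therefore rank such promoters by signal, take the top three that allow efficient primers, and measure their enrichment relative to input and an untagged control.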